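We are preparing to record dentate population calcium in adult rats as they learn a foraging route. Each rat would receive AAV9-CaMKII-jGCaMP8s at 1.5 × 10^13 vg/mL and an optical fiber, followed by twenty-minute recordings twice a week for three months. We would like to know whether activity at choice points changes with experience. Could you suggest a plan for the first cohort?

Start with GCaMP6f, at the lowest dose that gives a usable signal. In the mouse dentate gyrus, your proposed vector at that titer causes repeated generalized seizures and some deaths, as does its GCaMP6s counterpart. Rats may respond similarly. In mice without optical implants, choosing GCaMP6f or diluting AAV9-CaMKII-GCaMP6s fiftyfold, to about 2 × 10^11 vg/mL, nearly eliminates the seizures.

Twenty-minute sessions leave most of the week unwatched, so fit your first rats with EEG and EMG electrodes. Record these with video for 24–48 hours each week, from week 2 through at least week 10. Calculate 19–23 Hz EEG power in 5-second windows advanced by 2 seconds, flag values more than 2–3 standard deviations above baseline, and inspect each event. Look through the photometry as well for a slow build-up, sharp rise, long plateau and decline.

Include untrained rats at the same intervals after injection, and analyze animals with seizures separately. Expand the cohort once the pilot shows readable choice-point signals and a seizure-free EEG.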